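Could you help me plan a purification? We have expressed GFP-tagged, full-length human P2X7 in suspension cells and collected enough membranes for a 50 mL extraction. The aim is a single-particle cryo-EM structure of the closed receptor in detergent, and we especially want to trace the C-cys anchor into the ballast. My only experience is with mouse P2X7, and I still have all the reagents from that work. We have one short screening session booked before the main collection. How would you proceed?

Make one important change to your mouse procedure: roughly double the cholesteryl hemisuccinate (CHS) at extraction, from 8 mM to 17 mM. The human receptor is more dependent on added sterol. When it gets too little, density before the first membrane helix and after the second becomes weak or absent, taking your anchor and ballast with it. Everything else looks much the same, so you may have no warning until reconstruction.

1. Weigh out 1.02 g dodecyl maltoside (DDM) and 517 mg CHS Tris salt, and sonicate them in part of your homogenization buffer until dissolved. Do not substitute a 5:1 or 10:1 premix, which contains far too little CHS.
2. Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol.
3. Combine the two and bring the volume to 50 mL, giving 40 mM DDM and 17 mM CHS.
4. Mix for 90 minutes at 4 °C, then centrifuge at 186,000 × g for an hour at the same temperature.
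5. Affinity-purify the supernatant in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.
6. Run size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. Check the peak on a gel and freeze grids.
7. Use the screening session to collect enough particles for 3D classification. Look for classes that agree in their extracellular and transmembrane domains but differ in cytoplasmic density, and record the share in the complete class.

If that share is small and the protein is intact, revisit CHS before spending your main session. The evidence for 17 mM is qualitative, and neither the minimum nor the optimum is known, so use the complete fraction to judge any further preparations.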